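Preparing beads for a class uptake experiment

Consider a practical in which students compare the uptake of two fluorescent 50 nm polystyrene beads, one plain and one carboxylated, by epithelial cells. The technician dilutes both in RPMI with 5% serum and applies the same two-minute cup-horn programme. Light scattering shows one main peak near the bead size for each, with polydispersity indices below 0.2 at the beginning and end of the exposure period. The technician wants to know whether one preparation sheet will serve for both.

One sheet will serve. A shared sonication programme becomes a concern when the panel includes aminated beads, which it can aggregate in serum-containing medium even while other surfaces stay dispersed. A vortex-only aliquot is then needed to distinguish handling from medium effects. This practical uses only plain and carboxylated beads, and their size distributions show comparable dispersions throughout the exposure. The technician should keep the common programme, record its settings, and dose both types at the same concentration. Students can then compare uptake in the usual way, correcting for background and bead brightness.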